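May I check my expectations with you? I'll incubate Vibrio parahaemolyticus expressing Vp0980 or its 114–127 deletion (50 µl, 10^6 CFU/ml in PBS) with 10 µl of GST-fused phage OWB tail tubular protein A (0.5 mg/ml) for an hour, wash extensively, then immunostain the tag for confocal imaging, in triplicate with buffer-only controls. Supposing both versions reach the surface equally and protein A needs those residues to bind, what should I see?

The fluorescence reports where anti-GST antibody remains after washing, so it shows retained fusion protein regardless of which half did the binding. The mixture contains about 5 µg of protein in 60 µl, roughly 1–2 µM, with about 50,000 cells. Protein is in vast excess, and a reasonably stable interaction should label the exposed receptors.

One alternative source of signal is GST sticking to the bacteria, which buffer-only controls would not reveal. To obscure the answer, however, that sticking would have to survive extensive washing and approach the specific signal. GST is soluble and usually gives little surface background. Both strains also receive the same fusion, so general stickiness would stain both alike. It could mimic the predicted difference only if GST itself depended on residues 114–127, which is unlikely. GST alone would formally confirm this, but the deletion already provides the informative comparison. If there were no specific binding, the strains would look equally dark or equally hazy.

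Signal could also seem absent because so few cells form an invisible pellet and are easily lost in washes. That would reduce the number of cells found without selectively darkening one strain, and transmitted light or a DNA counterstain distinguishes unstained bacteria from an empty field.

Under the stated assumptions, and taking each construct to be the cell's only source of Vp0980, cells with the intact protein should show fluorescence around their outlines, as a rim or peripheral patches. Cells with the 114–127 deletion should show little or none at identical settings, close to the buffer-only controls, which should be dark for both strains. That pattern would support the conclusion that tail tubular protein A needs those residues to bind the cell surface, although it would not distinguish direct contact with them from a role in shaping the binding site.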